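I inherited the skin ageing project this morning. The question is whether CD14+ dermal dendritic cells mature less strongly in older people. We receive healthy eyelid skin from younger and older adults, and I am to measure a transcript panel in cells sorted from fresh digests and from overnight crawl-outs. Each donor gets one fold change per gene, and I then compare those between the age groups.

I need the same cell type above and below the line in that ratio. The CD14+ crawl-outs will be essentially CD1c+, while the digests will also include stationary CD1c− macrophages, even after I exclude autofluorescence. A donor with more macrophages would then seem to show stronger maturation, which I might blame on age. I'll sort CD14+CD1c+ cells on both sides, dim positives included, and first see whether eyelids yield enough. Other labs' findings are inconsistent, so I'll digest the cultured tissue in both age groups to check that the CD1c− cells really remain there.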